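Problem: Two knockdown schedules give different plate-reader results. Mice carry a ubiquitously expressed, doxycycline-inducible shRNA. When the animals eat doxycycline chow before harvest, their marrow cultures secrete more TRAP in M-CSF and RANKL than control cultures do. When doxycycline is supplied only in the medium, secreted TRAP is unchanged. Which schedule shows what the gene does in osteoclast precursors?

Rely on induction in the medium, once knockdown is verified. Feeding silences the gene across the body, and the altered environment can prime or enrich precursors enough to produce the entire signal.

Split macrophages from unexposed mice between doxycycline and vehicle, confirm comparable protein loss before adding RANKL, and include a submaximal dose. Subtract the doxycycline effect in control-shRNA cells from that in target-shRNA cells. If the result stays near zero and its confidence interval excludes the feeding effect, favour action in other cells, while recognising that earlier progenitors remain untested.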